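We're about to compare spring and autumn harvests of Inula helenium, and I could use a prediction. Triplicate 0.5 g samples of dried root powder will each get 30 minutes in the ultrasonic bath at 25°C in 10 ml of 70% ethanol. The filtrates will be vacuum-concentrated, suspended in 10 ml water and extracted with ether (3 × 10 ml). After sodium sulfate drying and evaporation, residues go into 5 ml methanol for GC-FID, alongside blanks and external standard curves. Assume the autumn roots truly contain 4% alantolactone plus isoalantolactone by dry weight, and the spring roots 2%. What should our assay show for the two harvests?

The mass balance sets the ceiling. A 0.5 g autumn sample contains 20 mg of the two lactones and a spring sample contains 10 mg, giving 4 and 2 mg/ml in the final methanol at complete recovery.

Solvent extraction followed by partition and GC suits neutral, lipophilic compounds that survive evaporation and vaporise intact. Alantolactone and isoalantolactone fit that description. One possible concern is a solubility limit that would cap recovery from the richer root and flatten the difference. However, 2 mg/ml is a modest load for 70% ethanol. The lactones will partly separate out in water, but the whole suspension is extracted, and 30 ml of ether has ample capacity, particularly if it also rinses the flask.

The method also assumes comparable matrices, whereas elecampane contains abundant inulin that varies with season. To erase the difference, inulin would have to halve autumn recovery relative to spring. It is poorly soluble in cool 70% ethanol and does not enter ether, while the powdered root gives the solvent good access to the lactones, so an effect of that size is implausible.

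Evaporation could remove some analyte, but these sesquiterpene lactones are far less volatile than the solvents. With mild heat and no prolonged pumping on the dry residue, losses should be small and proportionally similar in both harvests.

The assay should therefore show about twice as much in autumn as in spring. Assuming a rough recovery of 80 to 95%, autumn extracts would read 3.2 to 3.8 mg/ml, equivalent to 32 to 38 mg/g of root, and spring extracts 1.6 to 1.9 mg/ml, or 16 to 19 mg/g. The two isomers should appear as closely spaced peaks absent from the blanks, and the standards should bracket their concentrations.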